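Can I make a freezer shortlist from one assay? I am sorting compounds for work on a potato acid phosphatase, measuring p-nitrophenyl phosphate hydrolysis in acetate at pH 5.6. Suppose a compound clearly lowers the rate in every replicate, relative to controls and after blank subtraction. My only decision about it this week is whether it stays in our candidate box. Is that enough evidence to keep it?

Yes, keep it. Clear, repeatable inhibition is all that this decision requires.

A single acidic assay becomes risky when you use it to throw out compounds that might be needed at another pH. Cyclic AMP, for example, activates the purified bacterial enzyme Hel at pH 5.6 although it inhibits at pH 8. Someone seeing only the first result would discard an inhibitor.

Your compound already inhibits, and you are only deciding whether to retain it. If it also inhibited at pH 8, you would keep it. If it did nothing there, or even stimulated, you would still keep it for its effect in acid. The extra assay cannot change the outcome.

Do the ordinary calculation, dividing the blank-corrected linear rate with compound by the corresponding rate without it. Record that ratio with the concentration, substrate, buffer and pH. When someone later picks the compound for a particular experiment, they can confirm it in that experiment's conditions. For this week, label the tube and put it in the box.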